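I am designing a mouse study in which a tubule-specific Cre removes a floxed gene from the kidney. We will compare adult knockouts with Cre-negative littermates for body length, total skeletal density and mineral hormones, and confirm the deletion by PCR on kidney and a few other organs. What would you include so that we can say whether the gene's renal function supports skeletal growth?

Give the spine its own test. With floxed Fgfr1, one γGT-Cre line yields a spinal excision signal, on limited evidence, although long bone is negative. Those knockouts often have malformed tails and vertebrae, for unknown reasons. Whether other crosses behave similarly isn't established, so check yours.

Assay kidney, spine and long bone separately in several Cre-positive flox/+ animals, which avoids an inherited excised allele, alongside Cre-negative controls. Examine tails and radiograph spines throughout the cohort, adding Cre-only mice, and give malformation frequencies by genotype. Keep limb results apart from spinal and whole-body values.

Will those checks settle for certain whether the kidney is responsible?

No. Bulk PCR can miss rare recombined cells, and a positive result does not show what caused a deformity. The checks tell you how cautious to be. With a negative, normally formed spine, proceed with less concern. With a positive or malformed one, regard body length and total density as potentially confounded. Withhold the renal claim, and try an independent, spine-negative driver for the same segment to see whether the change persists with a comparable kidney defect.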